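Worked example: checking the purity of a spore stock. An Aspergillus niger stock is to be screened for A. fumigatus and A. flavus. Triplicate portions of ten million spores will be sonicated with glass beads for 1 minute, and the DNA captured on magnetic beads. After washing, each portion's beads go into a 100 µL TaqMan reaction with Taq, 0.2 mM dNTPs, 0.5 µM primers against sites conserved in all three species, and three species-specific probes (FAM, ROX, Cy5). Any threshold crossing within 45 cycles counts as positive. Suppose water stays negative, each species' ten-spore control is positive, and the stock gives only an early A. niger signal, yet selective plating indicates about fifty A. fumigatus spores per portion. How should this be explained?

Let's start with what separates our controls from the stock. Ten A. fumigatus spores in a control have the reaction to themselves, whereas fifty in the stock share it with ten million A. niger spores. The probes are specific, but both templates use the same primers, polymerase and nucleotides. Could that competition hide the contaminant?

Assuming similar extraction and target copy numbers, we have a ratio of 200,000 to one, or about 18 doublings. Both targets grow together until A. niger drives the reaction to its plateau, at which point both stall. With 0.5 µM primers, we can make at most 0.5 µM product, of which A. fumigatus gets roughly 2.5 pM. A threshold crossing needs cleaved probe in roughly the nanomolar range, so we fall short by hundreds to thousands of times. Running to 45 cycles cannot restore exponential growth, and even a tenfold difference in copy number would not close the gap.

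We might also wonder whether one minute of sonication releases too little DNA, or whether the excess DNA crowds the beads. The ten-spore controls argue against poor lysis. They don't test crowding, but ten million spores hold only roughly 0.4 µg of DNA per set of haploid genomes, a modest load for typical beads. Even perfect recovery would leave the ratio unchanged.

So we should read the PCR as a false negative caused by competitive amplification, and treat the stock as contaminated at about five spores per million, as plating indicates. The A. flavus negative is equally uninformative at this level. We should retest with species-specific primers in separate reactions that do not amplify A. niger, and establish the detection limit by spiking ten to fifty contaminant spores into ten million clean A. niger spores before extraction.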